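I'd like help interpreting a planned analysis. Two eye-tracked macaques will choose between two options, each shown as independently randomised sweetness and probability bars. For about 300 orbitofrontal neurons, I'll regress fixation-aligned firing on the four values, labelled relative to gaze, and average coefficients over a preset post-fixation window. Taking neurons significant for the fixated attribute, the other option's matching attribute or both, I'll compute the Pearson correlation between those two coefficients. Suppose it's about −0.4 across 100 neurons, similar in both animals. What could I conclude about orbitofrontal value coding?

Pearson correlation was developed for unselected pairs of measurements, and reading it biologically assumes that their errors are unrelated. Here the pairs are thresholded estimates from the same regression, so both properties need examining.

Keeping neurons significant for either coefficient removes the centre of the scatter. That rule is symmetric in sign, so it cannot turn an uncorrelated, symmetric cloud into a negatively sloped one. It can strengthen an existing correlation, which means that −0.4 describes the selected neurons and the value for all 300 may be weaker. Selected noise should also be a minority, since two tests at 5% would admit roughly 30 of 300 untuned neurons, against the 100 observed.

Estimation errors become negatively correlated when the predictors are positively correlated. Independent randomisation largely prevents this, although value-guided looking could reintroduce some dependence after relabelling. Producing −0.4 among mostly tuned neurons would require substantial correlation between the fixated and matching values, whereas only a modest one is likely.

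A remaining question is what is being compared. Neurons contrasting whole options, including the chosen against the unchosen one, could also give opposite signs. This would still be relative value coding, but it limits how specific the claim can be. The two other coefficients address it: an attribute-specific comparison predicts stronger opposition with the matching bar than with the other option's nonmatching bar.

The supported conclusion is that, in both animals, these value-sensitive orbitofrontal neurons tend to weight the fixated attribute and its counterpart in opposite directions. This is evidence of a relative value code, consistent with comparison between the options during inspection. It is a moderate population tendency, and it does not imply that every neuron computes an exact difference or that the signal causes the choice.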